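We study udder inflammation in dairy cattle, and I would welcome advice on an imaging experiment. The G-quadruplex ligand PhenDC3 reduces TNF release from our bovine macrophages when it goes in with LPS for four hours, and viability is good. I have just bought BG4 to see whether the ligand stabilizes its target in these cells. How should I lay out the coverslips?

Build the experiment around PhenDC3 versus solvent in cells that never receive LPS, keeping your TNF assay's concentration and timing. Average the nuclear BG4 intensities and divide ligand by solvent in three separate preparations. A reproducible value above one indicates stabilization.

Using only your TNF conditions risks a false negative. With pyridostatin, concurrent or prior LPS can erase the staining increase, while co-treatment still inhibits cytokines. Whether this extends to PhenDC3 or cattle is uncertain, so add LPS-only and combined coverslips as a secondary check.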